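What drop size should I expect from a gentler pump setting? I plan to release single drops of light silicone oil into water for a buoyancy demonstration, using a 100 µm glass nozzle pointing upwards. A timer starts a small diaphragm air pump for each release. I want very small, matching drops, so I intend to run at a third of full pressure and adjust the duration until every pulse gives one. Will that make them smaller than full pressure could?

Best answer: You are combining a source that takes time to wind up with an outlet that stays shut below a certain load. With that combination, less drive need not mean a smaller reliable output. The opening load is reached later and probably less consistently, so you compensate with time, and the successful attempts deliver more.

Your outlet is held shut by the curved oil–water interface, and your pump must pressurise its tubing before it can push that interface out. I therefore suspect that a third of full pressure will give misses at short durations, followed by larger drops than you hoped for. You might wrongly blame the nozzle.

For the reverse arrangement, water into oil through a similar tip, the smallest repeatable drops come from maximum pressure and pulses no longer than 10 ms. They are about 25 nL, and reduced pressure roughly doubles that. Oil wets glass differently and has a different viscosity, so those numbers may not transfer.

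To find out, try full pressure at 10 ms with no restrictor, going longer only if needed. Cut the duration by 1–2 ms at a time, photographing several drops beside a scale, until release becomes irregular. Do likewise at your gentle setting, and compare the smallest stable volumes.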